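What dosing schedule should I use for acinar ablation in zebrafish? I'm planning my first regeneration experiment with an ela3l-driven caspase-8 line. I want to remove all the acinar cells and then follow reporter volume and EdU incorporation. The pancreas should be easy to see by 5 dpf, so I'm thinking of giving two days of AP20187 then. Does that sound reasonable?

Start two days later. Treatment at 5–7 dpf leaves around a twentieth of the acinar tissue, and proliferating acinar cells reappear quickly, so you couldn't tell whether survivors or progenitors were behind your EdU signal. The likely reason is that immature cells only switch on the transgene once the drug has gone. An identical exposure at 7–9 dpf leaves virtually nothing, with very few dividing acinar cells until about six days after washout. Put your larvae in 5 µM AP20187 at 7 dpf and rinse it out at 9 dpf.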